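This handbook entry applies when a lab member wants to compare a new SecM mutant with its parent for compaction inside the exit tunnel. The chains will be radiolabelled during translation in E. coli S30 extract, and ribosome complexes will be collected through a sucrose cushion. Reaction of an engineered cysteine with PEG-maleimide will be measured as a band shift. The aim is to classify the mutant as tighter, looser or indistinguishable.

Base the classification on where labelling falls along each chain. Exposed positions can plateau near one quarter labelled in extended SecM and near one half in compact SecM. At 35 residues from the P-site and beyond, equating a weaker shift with tighter packing can therefore invert the result. Raw values at 25 and 30 still order compact and extended chains correctly.

1. **Design six single-cysteine versions per construct.** Use positions 45, 40, 35, 30, 25 and 20 to span exposed and buried sites. We recommend this layout, although a formal comparison with single sites is lacking.
2. **Hold all chains at the same point.** If any construct cannot arrest, truncate every mRNA at the arrest site without a stop codon, so that distances remain comparable.
3. **Label the isolated complexes identically.** Use 1 mM of 5 kDa PEG-maleimide for two hours on ice. Add 100 mM DTT for ten minutes to consume leftover reagent.
4. **Calculate shifted / (shifted + unshifted).** This allows for loading differences. Include known compact and extended references to anchor the interpretation.
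5. **Measure the plateaus first.** Run 45 and 40 together in triplicate with a cysteine-free control, to establish scatter and background. Add more distant sites if labelling has not flattened. Do not classify by plateau height, since compact chains can also have low plateaus.
6. **Choose the analysis.** Troubleshoot if all signals are near background. If plateaus match well above it, compare raw fractions near the exit, because a shared divisor cannot alter the order. Otherwise, complete all six positions.
7. **Locate each drop.** Moving inward, find a sharp decline from that construct's plateau with no recovery. Start with half the plateau as a threshold, purely by convention.
8. **Classify the mutant.** A more distant drop means that the tunnel holds more residues. Record the mutant as tighter if it drops further from the P-site than its parent, looser if nearer, and indistinguishable at this spacing if the drops coincide.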